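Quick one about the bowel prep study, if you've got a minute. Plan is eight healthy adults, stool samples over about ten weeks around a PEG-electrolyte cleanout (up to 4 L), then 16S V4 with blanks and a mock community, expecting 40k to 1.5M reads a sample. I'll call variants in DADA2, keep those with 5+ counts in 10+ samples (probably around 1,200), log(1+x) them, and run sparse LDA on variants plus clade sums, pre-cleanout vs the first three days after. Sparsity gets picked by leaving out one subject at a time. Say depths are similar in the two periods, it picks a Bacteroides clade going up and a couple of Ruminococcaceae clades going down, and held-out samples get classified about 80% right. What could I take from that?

Let's start with what goes into the model. Could the log be choosing our clades? It does shape the weights, because it emphasises fold changes and stops a few abundant variants from dominating. But that is what we want from skewed counts. Its main weakness is that zeros and small counts track depth, and to manufacture a period effect we'd need a systematic depth difference, which we don't have. Another sensible transform might swap neighbouring clades, but probably wouldn't reverse the broad pattern.

Next we look at the 80%. Holding out whole subjects means we aren't just recognising individuals. We did tune sparsity on those same folds, so the figure is a little optimistic, though one tuning parameter is unlikely to create the whole signal. We should quote it per class, since a large excess of baseline samples would flatter overall accuracy.

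So, provided both periods are classified well, we can take it that the first days after cleanout carry a shift shared across these adults, with Bacteroides relatively higher and some Ruminococcaceae relatively lower. Those clades are a compact description of the change, and others may respond too. We're measuring proportions, so Bacteroides may have grown or simply been depleted less.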